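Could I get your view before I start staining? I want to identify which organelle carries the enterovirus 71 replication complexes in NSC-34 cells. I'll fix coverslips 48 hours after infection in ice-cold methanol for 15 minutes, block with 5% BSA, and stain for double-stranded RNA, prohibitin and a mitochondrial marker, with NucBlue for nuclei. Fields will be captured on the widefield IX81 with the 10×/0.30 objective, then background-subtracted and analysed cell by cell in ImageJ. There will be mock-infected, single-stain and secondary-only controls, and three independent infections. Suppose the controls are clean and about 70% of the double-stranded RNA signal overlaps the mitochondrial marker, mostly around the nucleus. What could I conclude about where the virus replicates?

Picture a double-stranded RNA molecule in one of these cells. It sits on a remodelled membrane compartment roughly a few hundred nanometres across. As infection proceeds, such membranes accumulate beside the nucleus, among endoplasmic reticulum, Golgi remnants and mitochondria. By 48 hours its cell may also have rounded, packing everything closer. Methanol then stops activity quickly and shrinks the cell further. The RNA should remain detectable, but it may be only tens to hundreds of nanometres from a mitochondrion, whichever membrane carries it.

The question is whether your optics can distinguish those positions. A 0.30 aperture gives about 1 µm lateral resolution at best, and roughly 10 µm or more axially, comparable to the thickness of the cell. In widefield, RNA on the reticulum above, below or beside a mitochondrion will light up the same pixels. The blur is several times larger than the separation you need to see, and the perinuclear region is both the thickest and the most crowded. An overlap of 70% could easily arise with no replication on mitochondria at all. Background subtraction won't recover that information, and clean controls only establish that the staining is specific and the channels are separate.

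You could conclude that replication complexes are mainly perinuclear, in a region also rich in mitochondria, but you couldn't identify their organelle. Prohibitin adds little independent evidence, since much of it is mitochondrial.

Before staining, add reticulum and Golgi markers and an earlier time point, and use a formaldehyde fixation that preserves membranes better. Collect confocal stacks with a roughly 1.4-aperture oil objective, comparing each marker's overlap with a randomised baseline within the perinuclear cytoplasm. Even confocal imaging cannot separate membranes at contact sites, so a firm assignment would need immuno-electron microscopy, or super-resolution imaging supported by fractionation.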